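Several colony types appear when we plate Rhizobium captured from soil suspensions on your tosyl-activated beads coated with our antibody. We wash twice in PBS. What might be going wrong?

My best bet is nonspecific carryover, because two PBS washes rarely clear soil bacteria from beads and tube walls. Try four or five 1 mL washes in PBS with 0.05% Tween 20 and 0.1% BSA, resuspending fully for a few minutes each time. Move the beads to a fresh tube at the first and last washes.

Soil particles are the next suspect, especially magnetic minerals, which follow the beads with their bacteria attached. Disperse the soil well, let it settle or spin at about 100 g for two minutes, and filter through 20 µm mesh. Then put the suspension on the magnet before adding any beads, and keep the liquid.

Incomplete blocking also matters, as tosyl beads are hydrophobic. After coupling, incubate in 0.2 M Tris, pH 8.5, with 0.1% BSA for four hours at 37°C. Limit capture to 20 to 30 minutes and try halving the bead dose, since spare surface collects background.

Finally, the antibody may recognise relatives such as Agrobacterium or Ensifer. Test it on the unwanted isolates, and if they stain, preabsorb a polyclonal against them or change antibody.

You can distinguish these in one run by processing the same suspension with no beads, blocked beads without antibody, irrelevant IgG beads and your own beads. Colonies without beads implicate minerals or the tube, similar backgrounds on all three bead types indicate sticking, and contaminants unique to your antibody suggest cross-reaction or clumping with the target. Plate unused beads and buffer too, in case either is contaminated, and include soil spiked with your strain to check that extra washing preserves recovery.

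If it is clumping, 0.25% trypsin-EDTA for 15 minutes at 37°C, after bead binding and before the final washes, may release neighbours attached through proteins. Compare recovery with an untreated half, since it could also cut your target off the beads.

Some background is normal with soil, so finish on yeast mannitol agar with Congo red, adding cycloheximide against fungi. Rhizobia usually stay pale while many contaminants take up the dye. Identify a few colonies of each type by 16S sequencing or a specific PCR, as Rhizobium itself can give both mucoid and drier colonies.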